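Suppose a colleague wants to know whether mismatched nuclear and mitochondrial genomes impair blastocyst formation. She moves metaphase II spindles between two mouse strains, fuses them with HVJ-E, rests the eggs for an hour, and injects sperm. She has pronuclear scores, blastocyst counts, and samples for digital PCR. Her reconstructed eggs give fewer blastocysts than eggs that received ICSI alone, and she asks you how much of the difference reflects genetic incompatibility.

Before interpreting blastocysts, look at fertilization. Aspiration and fusion can activate an egg, probably through calcium entry, even with HVJ-E. During her resting hour, some spindles may enter anaphase without sperm. That could cost roughly a fifth of her normal zygotes and look like incompatibility.

The change that matters most is to put the sperm in first and transfer immediately afterward. Take only as many eggs as you can finish without pausing.

First, inject each intact recipient well clear of its spindle. Second, place it straight into cytochalasin B for 5–10 minutes. Keep the dose near 2.5 µM, because leftover drug can block polar body extrusion. Third, withdraw its spindle using a pipette of 15 µm inner diameter.

Fourth, collect the donor spindle with a 12 µm pipette. Move this karyoplast into a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium. Push out the cytoplasm on each side in turn and swing it off without tearing the membrane, which limits mitochondrial carryover.

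Fifth, immediately dip half the karyoplast in HVJ-E for 40–60 seconds, slip it under the zona, and hold it against the membrane for 3–5 minutes. Sixth, wash the fused eggs thoroughly and culture them.

Now divide zygotes with two pronuclei and a second polar body by reconstructed eggs, and see whether that fraction approaches the ICSI-only rate. Calculate carryover as spindle-donor mitochondrial DNA copies over total copies. Then address her question by comparing blastocysts per normal zygote in between-strain and within-strain transfers.

Laboratories disagree about the benefit, the evidence for the mechanism is qualitative, and younger eggs may gain less. Check it yourselves with about 80 age-matched eggs per order, running both within each session. Stain some extra eggs for tubulin and DNA, including transfer-first eggs just before injection. Remember that this is a mouse procedure whose clinical safety is unestablished.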